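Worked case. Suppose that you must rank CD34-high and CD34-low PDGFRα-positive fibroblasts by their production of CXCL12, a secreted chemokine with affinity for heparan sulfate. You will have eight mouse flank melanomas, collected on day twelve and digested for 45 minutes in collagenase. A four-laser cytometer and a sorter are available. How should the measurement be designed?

Begin by asking whether the thing measured could have arrived from elsewhere. Material that merely rests on a structure is credited to it unless the assay can tell the two apart. In a biofilm chamber, for example, bacteria that have simply settled take up stain alongside attached ones, and a mutant that barely adheres looks moderately competent.

Here the settling material is chemokine released by other cells. An antibody applied after permeabilization reaches both this coating and the cell's own stock, so a collector resembles a producer and the ranking is blurred. Which subset collects cannot be deduced. In this tumor model it is the CD34-low cells whose signal is mostly external, while the transcript is enriched in CD34-high cells.

Brefeldin A leaves bound chemokine in place, and an isotype control cannot expose staining that is specific. The design therefore needs a surface-only stain and transcript data. Allow about four hours in brefeldin A, including digestion. Stain half of each sample cold and intact, then fix and permeabilize it. Stain the other half after permeabilization, at the same antibody concentration. Rank the subsets by the difference between background-corrected medians, treating it as approximate. Since internal protein may have been endocytosed, confirm the order by sorted-cell qPCR.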